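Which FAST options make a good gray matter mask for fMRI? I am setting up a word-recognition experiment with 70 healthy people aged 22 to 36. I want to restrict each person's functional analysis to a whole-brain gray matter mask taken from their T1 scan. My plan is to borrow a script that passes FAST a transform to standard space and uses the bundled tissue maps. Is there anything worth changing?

Yes, drop the bundled maps. They are the MNI priors, and starting FAST from them gives masks that overlap manual labels less well than starting with no priors. Don't average that script's output into custom priors either, as part of the error will follow you into the new masks.

For the best gray matter masks, make two passes. First run FAST without priors on each extracted, bias-corrected brain and keep the partial volume maps. Split your sample into 22–26, 27–31 and 32–36. In each group, align the T1s rigidly, average them, and repeat nonlinear registration and averaging until the template settles. Carry the tissue maps through the final warps and average those.

Then register each person's group maps to their scan and run FAST again, giving it the maps with `-A` and the transform with `-a`. Add `-P` so they also inform the final labels, or the age matching buys you nothing clear.

This improves gray matter overlap over the first pass, most dependably in healthy adults under 40 like yours. Make your masks from the second pass.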